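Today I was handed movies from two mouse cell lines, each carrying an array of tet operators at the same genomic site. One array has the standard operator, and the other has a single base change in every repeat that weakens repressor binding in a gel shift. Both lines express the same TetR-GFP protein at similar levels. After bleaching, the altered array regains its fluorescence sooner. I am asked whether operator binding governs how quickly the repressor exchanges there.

Most people would simply compare half-recovery times, and here I agree. I would hesitate with a mutated protein, which can assemble normally yet lose a slow cellular partner and speed up for that reason. Such a mutant needs a partner pull-down and proof that the intended binding is gone. Our protein is identical in both lines, and the weaker DNA binding has been measured. I will calculate (spot − background)/(reference − background), divide by its prebleach mean, and compare half-times across cells. Consistently faster recovery supports operator binding as a control on exchange.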